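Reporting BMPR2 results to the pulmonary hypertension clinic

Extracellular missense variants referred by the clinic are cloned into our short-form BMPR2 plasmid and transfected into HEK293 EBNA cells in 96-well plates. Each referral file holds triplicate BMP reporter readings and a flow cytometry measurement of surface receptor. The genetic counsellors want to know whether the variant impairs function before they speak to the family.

A report issued now could clear a harmful variant. Production cells can make both readings look normal, perhaps through better folding, although evidence is limited.

1. Repeat both assays on every apparent pass in pulmonary endothelial cells and a liver-derived line, since these may expose hidden defects.

2. Calculate transfection-corrected (variant − empty vector)/(wild type − empty vector), using each host's benign and pathogenic controls for thresholds, because responses differ.

3. Report two passes as functionally normal, two failures as damaging, and anything else as host-dependent or indeterminate. HEK293 EBNA cannot break a tie.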